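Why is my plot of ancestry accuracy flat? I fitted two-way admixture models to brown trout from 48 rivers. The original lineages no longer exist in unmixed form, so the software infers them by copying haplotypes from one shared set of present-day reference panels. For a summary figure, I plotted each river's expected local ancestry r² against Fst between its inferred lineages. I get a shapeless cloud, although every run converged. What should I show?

That cloud is unsurprising. Lineages are told apart through their donors, and divergence helps little when each panel sits equally far from both. Add a plot against Rst, which measures that contrast. For each panel, take its Fst to each lineage, square the difference, and divide by the mean of the two values. Then average across panels. Expect only a loose trend, perhaps a correlation around 0.3, though the evidence is narrow and may not transfer to trout. Where Rst is lowest, reported accuracy may be especially optimistic. Test that with simulated mixtures whose true sources are excluded from the references.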